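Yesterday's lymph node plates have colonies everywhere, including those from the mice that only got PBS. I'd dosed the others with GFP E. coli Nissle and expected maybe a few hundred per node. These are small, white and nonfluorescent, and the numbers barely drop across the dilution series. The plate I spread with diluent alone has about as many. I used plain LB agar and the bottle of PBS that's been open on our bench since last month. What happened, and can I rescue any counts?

Your PBS is almost certainly contaminated. Colonies on the diluent plate show that the source isn't the mice, and counts stay flat because every dilution adds more contaminant. Contaminated plates or spreaders are less likely. To check, incubate an untouched plate alongside plates spread with old and fresh PBS. Growth with only the old PBS settles it, while growth on the untouched plate implicates the agar, and growth with both liquids alone points to the spreader.

You may be able to rescue something. Count green colonies under blue light on the least diluted plates, using known GFP Nissle and the PBS mice as controls. Treat these as minimum estimates, since crowding can suppress or hide Nissle. If none are green, don't record zeros.

If you refrigerated any homogenate, replate it today, neat and at 1:10, on the antibiotic your GFP construct is resistant to. MacConkey is a fallback, though some water contaminants grow on it. Flag those counts as delayed. If you can recover nothing countable, repeat the experiment.

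Also check whether that bottle was used to prepare the doses. If so, the mice received the contaminant too, so tell the animal staff and repeat regardless.

Next time, use fresh sterile PBS aliquots, selective plates and a diluent blank. At a few hundred per node, homogenize in 200 to 500 µL and plate 100 µL neat.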